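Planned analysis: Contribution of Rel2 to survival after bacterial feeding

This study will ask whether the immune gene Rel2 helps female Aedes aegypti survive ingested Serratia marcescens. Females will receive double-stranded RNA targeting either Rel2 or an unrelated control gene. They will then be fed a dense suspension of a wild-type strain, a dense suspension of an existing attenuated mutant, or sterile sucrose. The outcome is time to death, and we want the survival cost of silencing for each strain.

The customary design makes the suspension the only drink, which conceals how much the result owes to that choice. In this mosquito, separate water lengthens survival on dense S. marcescens, modestly with a virulent wild type and by nearly two weeks with at least one attenuated mutant. The apparent difference in virulence thus changes with the setup. We do not know whether the effect of silencing changes too, and supplying water throughout has not been shown to be more accurate. We will proceed as follows.

1. We will randomly divide each of the six combinations of RNA and meal between cups with and without separate water. The resulting twelve groups will each have replicate cups, doubling the mosquitoes required.
2. After verifying knockdown, we will remove sugar and water from females aged 5 to 7 days for 24 hours.
3. On days 0 and 2, we will offer bacteria at an OD600 of 80 in 10% sucrose, or sucrose alone. Cups assigned water will have it from day 0.
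4. Between 24 and 48 hours, six guts from every group will be plated on agar selective for the strain. Exposed groups must yield four or more positives, and controls must yield none. Passing establishes early infection, without showing that doses were equal or that infection lasts.
5. We will score deaths daily and censor dissected females at removal.
6. Within each water condition, we will report survival curves, medians, the gap between strains and the cost of silencing for each meal. The sucrose groups will show whether silencing shortens life by itself.
7. We will estimate how much each contrast changes with water, allowing for variation among cups.

The two conditions will not be pooled. If silencing costs infected females more than sucrose controls in both, we will conclude that Rel2 protects in both setups. If it does so in one, we will restrict the claim to that one.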